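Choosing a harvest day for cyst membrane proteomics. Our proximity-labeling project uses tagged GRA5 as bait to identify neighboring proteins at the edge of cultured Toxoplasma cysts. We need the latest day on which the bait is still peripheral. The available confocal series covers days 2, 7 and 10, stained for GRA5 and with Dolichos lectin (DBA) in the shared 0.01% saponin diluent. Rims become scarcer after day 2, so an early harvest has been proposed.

The shared diluent keeps saponin on the cysts throughout staining. Mature cysts can lose GRA5 under that exposure while young ones retain it, so this series could needlessly rule out a late harvest.

1. Fix three coverslips per age in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. No single treatment suits all ages.
2. Pulse one with 0.01% saponin for 10 minutes, then use only detergent-free solutions, including washes. This preserves peripheral GRA5 and matters most.
3. Block the others for 30 minutes in 0.01% saponin or 0.2% Triton X-100, and retain the detergent during staining. They reveal young walls, which DBA misses after a pulse, and show what extraction looks like.
4. Select cysts by transmitted light and a bradyzoite marker, since selection by DBA would exclude young pulsed cysts.
5. Divide rim-positive cysts by cysts imaged for each condition. Choose the latest day with consistent rims after the pulse, because losses confined to the other coverslips point to extraction.

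The supporting evidence comes from one strain in fibroblasts, so run this check on the actual bait line.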